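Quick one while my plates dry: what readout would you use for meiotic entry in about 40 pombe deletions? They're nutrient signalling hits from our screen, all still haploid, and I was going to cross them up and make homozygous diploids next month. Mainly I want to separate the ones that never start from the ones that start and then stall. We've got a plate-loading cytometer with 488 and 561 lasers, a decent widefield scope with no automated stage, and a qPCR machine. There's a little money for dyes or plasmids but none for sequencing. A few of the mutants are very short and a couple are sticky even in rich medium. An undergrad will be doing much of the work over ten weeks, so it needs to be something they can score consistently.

I'd use Rec8-GFP plus a nuclear count on the widefield. Rec8 appears around premeiotic S phase, so it separates cells that never start from those stalled in prophase, which both have one nucleus. Cross the tagged allele in while making your h- partners, as one copy should do.

Since you haven't made the diploids yet, cross each deletion into nonswitching mat1-P H1Δ17 and mat1-M H1Δ17 parents, with natMX linked to one allele and hphMX to the other, and select diploids on both drugs. Standard ade6-complemented diploids include cells that mate or express only one mating type, and the latter would score as never starting.

Starve log-phase diploids of nitrogen and sample at 0, 4, 8 and 24 hours, adjusting after a wild-type pilot. Image live with Hoechst at fixed exposures, then have the student score 200 cells from coded images:

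- One nucleus without GFP at any time point suggests no entry.
- One nucleus with persistent GFP indicates entry followed by a stall.
- Two to four nuclei without a septum, or spores, show progression even after GFP fades.

Eight mutants per batch, with wild type and a mei3 deletion control, leaves time for repeats. Avoid mei2 as the no-entry control, since those diploids can still replicate their DNA. Recheck negatives at 48 hours for slow starters, and confirm them by qPCR for mei2, rec8 and mei4. That also works as the main assay if tagging proves troublesome.

I'd skip cytometry as the primary readout because clumps and size differences confuse it, and DNA content alone cannot distinguish G2 from meiotic prophase.

Start test crosses now, since nutrient signalling mutants are often sterile. Those may need a complementing plasmid for mating, or protoplast fusion.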